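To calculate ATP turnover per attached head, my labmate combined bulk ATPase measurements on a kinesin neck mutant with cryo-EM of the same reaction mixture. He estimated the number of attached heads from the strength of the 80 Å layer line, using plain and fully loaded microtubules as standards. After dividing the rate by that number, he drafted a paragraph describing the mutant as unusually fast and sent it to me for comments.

His denominator may be too small. Attached heads that sway contribute little to that line, so undercounting them would inflate turnover. I advised him to recount from real-space averages of unselected segments, normalized to tubulin. He should total the whole halo beyond the wall, subtract the plain standard, and divide by the difference between his two standards. A substantial halo alongside a weak line signals disorder. That estimate still needs validation, so the speed claim should wait for co-sedimentation in the same buffer and nucleotide, including a motor-only spin.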